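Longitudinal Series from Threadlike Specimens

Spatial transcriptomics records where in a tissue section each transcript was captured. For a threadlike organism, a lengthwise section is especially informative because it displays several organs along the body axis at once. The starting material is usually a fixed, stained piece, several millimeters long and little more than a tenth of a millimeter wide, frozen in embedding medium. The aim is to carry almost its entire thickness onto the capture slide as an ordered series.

Cut a flat platform of plain OCT on the chuck first, and then re-embed the specimen directly on it. Because the blade made the platform, anything lying flush against it parallels the cut, provided that the head angle stays locked and the chuck keeps its marked rotation.

A mold gives no such assurance. Specimens can freeze inclined or bent, and neither facing the block nor capping it with OCT moves them. Once the ends differ in depth by one body diameter, no section contains both.

During transfer, keep the piece cold and strip off as much old OCT as possible. Soften a bent piece only until it lies flat. Cover it sparingly with chilled OCT and freeze it before the platform can melt. With the head retracted, reseat the chuck, let it equilibrate, and collect from the earliest tissue.

Support for the technique is modest, and its safety for unfixed tissue is unestablished. Check RNA integrity in spare pieces prepared both ways. Ordinary embedding can suffice when partial profiles are acceptable.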